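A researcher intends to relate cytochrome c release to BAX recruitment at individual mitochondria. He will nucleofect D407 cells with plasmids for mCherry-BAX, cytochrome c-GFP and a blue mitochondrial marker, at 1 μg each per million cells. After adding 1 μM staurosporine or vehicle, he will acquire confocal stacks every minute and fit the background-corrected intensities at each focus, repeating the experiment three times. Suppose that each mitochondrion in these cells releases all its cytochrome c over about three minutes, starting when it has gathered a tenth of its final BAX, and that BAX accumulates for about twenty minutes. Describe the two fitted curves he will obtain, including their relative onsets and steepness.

A mitochondrion in a treated cell initially holds cytochrome c-GFP and little BAX. It then starts gathering BAX, becomes permeable at a tenth of its final load, empties within three minutes and continues recruiting long afterwards.

Extra tagged BAX and cytochrome c could alter that timetable. However, the stated timings describe these cells, and both signals come from the same organelle, so this limits extrapolation to untransfected cells without changing the curves. After release, caspase activation may cause shrinkage and move the focus, but stacks and the blue marker should permit tracking. Any disturbance would mainly affect the late BAX plateau. One-minute sampling places only about three intervals across release, making its slope approximate, but readily distinguishes three minutes from twenty.

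The BAX curve will therefore be a gradual rising sigmoid lasting about twenty minutes. The cytochrome c curve will stay flat, then fall sharply to a low plateau, beginning roughly two to five minutes after BAX starts rising, depending on the shape of that early rise. Release will finish before BAX reaches half its final level. With each scaled to its full change, the fall will be roughly six to seven times steeper than the rise.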